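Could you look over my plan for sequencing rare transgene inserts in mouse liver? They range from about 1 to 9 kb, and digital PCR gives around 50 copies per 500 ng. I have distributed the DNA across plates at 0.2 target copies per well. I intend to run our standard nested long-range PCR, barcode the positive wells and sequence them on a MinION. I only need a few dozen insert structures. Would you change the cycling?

Keep your standard cycling. Competition between lengths matters when many different templates share a tube. For such pools, I would use four ten-cycle rounds, with a bead cleanup and one-third transfer into fresh reagents between them, before considering size fractionation.

At 0.2 copies per well, however, about nine in ten occupied wells hold just one target. A 9 kb insert alone in its well has no shorter insert to compete with, so the extra rounds would add labor and opportunities for contamination.

Run the outer and nested reactions with extensions long enough for 9 kb, and include no-template controls. Check that no more than about a fifth of the wells are positive, and set aside any with multiple bands. Purify and barcode the others, then pool equal molar amounts, using fmol ≈ 1,515 × ng / length in bp. Build one consensus per well and exclude wells with mixed sequences.

Long molecules can still fail to amplify on their own, so the share of full-length inserts may be underestimated.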